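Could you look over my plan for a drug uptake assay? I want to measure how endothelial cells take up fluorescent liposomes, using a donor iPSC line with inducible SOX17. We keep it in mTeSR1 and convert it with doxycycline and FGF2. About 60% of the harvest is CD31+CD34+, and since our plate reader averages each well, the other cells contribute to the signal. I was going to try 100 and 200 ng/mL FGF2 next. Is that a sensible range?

I would spend those plates on the medium used before induction. FGF2 gives little further benefit above about 25 ng/mL, whereas stem cells adapted to albumin-free E8 can convert at roughly 90% purity. Extra growth factor does not make up that difference.

Divide your stock, leaving half in mTeSR1 and growing half in E8 for about three passages. Start both in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and keep the doxycycline on for five days. On day 2, replate more sparsely and begin 25–50 ng/mL FGF2, continuing until harvest. Include wells that omit doxycycline and wells that omit FGF2.

Stain both cultures for CD31, CD34 and VE-cadherin on matching days between 5 and 8. Judge them by the CD31/CD34 double-positive fraction, since partly converted cells can carry the other markers without CD31.

Keep the mTeSR1 arm, because support for E8 comes from a single embryonic line and your donor's cells may gain less. If E8 wins, bank the adapted cells for all your liposome plates.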